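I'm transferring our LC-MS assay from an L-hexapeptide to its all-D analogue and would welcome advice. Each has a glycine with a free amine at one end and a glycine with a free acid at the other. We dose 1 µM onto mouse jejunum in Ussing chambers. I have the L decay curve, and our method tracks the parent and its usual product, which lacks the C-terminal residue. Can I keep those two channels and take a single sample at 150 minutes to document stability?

Add earlier samples and two more channels, because most of the parent could be gone by then. Inverting the chiral residues leaves your glycines exactly as they were, and the mucosa may still cut them away.

First, read the half-life off your L curve and multiply it by two. If it were 25 minutes, you would budget for 50, and 2^(−150/50) leaves 125 nM of your dose. Allowing a twofold error either way gives about 15 to 350 nM. Run standards from 10 nM to above 1 µM, and verify the lowest after quench dilution.

Next, add the product missing the N-terminal glycine and the one missing both glycines. The favored cut can shift in the analogue, so your existing product channel could stay quiet during extensive breakdown.

Finally, check the multiplier on your own tissue, since it has a narrow basis and not every lab sees the same behavior. Collect five or six samples across two predicted half-lives, plot ln(concentration) against time, and take −0.693/slope if there is no bend. Rising fragments will help distinguish digestion from uptake or sticking to the chamber.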